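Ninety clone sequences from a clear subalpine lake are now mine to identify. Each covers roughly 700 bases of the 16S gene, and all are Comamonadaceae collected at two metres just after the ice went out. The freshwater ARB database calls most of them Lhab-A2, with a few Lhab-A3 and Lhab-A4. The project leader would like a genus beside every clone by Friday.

Very few bases separate the genera in this family, so even slight misalignment among the references can decide where a clone lands. A well-supported tree could simply be repeating that misalignment. The labels need checking as well, since Lhab-A2 appears to cover both the *Limnohabitans* lineage LimD and a lineage near *Polaromonas*. A mountain lake could hold either or both.

Here is my plan for the week.

1. I will pull references covering the diversity of all three tribes. Alongside them go almost complete sequences from cultured members of each surrounding genus, including *Polaromonas*, *Curvibacter* and *Rhodoferax* as well as *Limnohabitans*. Without *Polaromonas*, its relatives would have nothing to reveal them.
2. I will discard the existing gaps and give MAFFT the references and ninety clones together. Aligning only the clones would leave the suspect part untouched.
3. After model selection, which may favour GTR+Γ+I, I will run both maximum likelihood and Bayesian analyses.
4. I will do the same with the untouched ARB alignment, and again with every sequence shortened to my 700 bases. A group earns my trust if, once realigned, it is supported in both long and short versions.
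5. I will look for tribes whose references have come apart and note which piece each clone follows.
6. I will check whether the clones reach the R-BT065 and Rho-BAL47 sites. Among Lhab-A2 clones, having both targets supports LimD, while lacking both supports the other lineage. My Lhab-A3 clones should lack R-BT065 even though that group, LimA, is *Limnohabitans*.
7. I will fill in the genus where the placement holds and the readable signatures concur. The remainder, including the unresolved Lhab-A4, will be listed as Comamonadaceae with their tribe names.

Friday's table also needs a footnote saying that LimD was defined solely from environmental sequences.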